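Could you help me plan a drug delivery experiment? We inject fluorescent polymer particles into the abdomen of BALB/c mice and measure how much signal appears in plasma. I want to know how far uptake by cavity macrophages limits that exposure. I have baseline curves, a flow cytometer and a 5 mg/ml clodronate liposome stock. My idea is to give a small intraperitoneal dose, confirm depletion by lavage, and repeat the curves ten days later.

Build the experiment around checking the liver. Even a small dose travels through lymph to blood and can kill most Kupffer cells within a day. Those cells clear circulating particles, so your plasma curve could change for reasons that lavage cannot reveal.

1. Make 12.5 µl of stock up to 250 µl with PBS, giving 0.0625 mg per adult mouse. This amount is chosen to empty the cavity with little inflammation.
2. Take lavage, liver and omentum from treated and control groups at 24 hours, on day ten and at your endpoint. The first collection matters most, because refilling soon conceals the loss.
3. Count F4/80-high, CD11b-intermediate Kupffer cells, and only then measure their TIM4-positive share. Monocyte-derived replacements start out without TIM4, so requiring it would discard them. Restored numbers with a smaller share mean that the population has turned over.
4. Separate omental macrophages by CD102 before comparing TIM4. Most TIM4-positive cells normally lie in the CD102-positive subset, and pooling confuses a shift between subsets with replacement.
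5. If you extend the work over many weeks, establish origin by fate mapping or shielded bone marrow chimeras, since recruited cells can acquire TIM4.
6. Add a depleted group that receives 100,000–200,000 purified congenic cavity macrophages on day eight. Test whether its plasma curve moves back toward control, and check where the donor cells settle, including the omentum.

Without that last group or another independent test, describe any change as a consequence of depletion in several tissues.

The supporting evidence is narrow and comes from C57BL/6 mice, so pilot the 24-hour collection with your strain and liposomes. Partial omental loss is an inference, and it is unknown whether a still smaller dose would spare the liver. You also cannot assume that replacement Kupffer cells handle your particles as the originals did.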